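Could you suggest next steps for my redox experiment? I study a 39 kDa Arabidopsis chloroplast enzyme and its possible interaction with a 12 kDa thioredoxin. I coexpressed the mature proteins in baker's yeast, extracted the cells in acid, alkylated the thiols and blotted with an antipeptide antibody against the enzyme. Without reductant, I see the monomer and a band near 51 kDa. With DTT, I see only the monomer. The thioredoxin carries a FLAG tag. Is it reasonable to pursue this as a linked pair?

In total leaf extracts, the abundant Rubisco large subunit runs at 50–55 kDa and can attract more nonspecific antibody signal when reductant is left out, imitating a disulfide-linked complex. That concern requires Rubisco in the sample. Your proteins were made in yeast, which has none, so the usual reading applies. A slower band that disappears with DTT is a good candidate for a disulfide-linked form of your enzyme.

Go ahead with the ordinary identification. Run reduced and unreduced aliquots from cells expressing both proteins, each protein alone and empty vector. Keep the acid extraction and alkylation, since they limit disulfide formation after lysis. Probe duplicate blots for the enzyme and for FLAG. A linked pair should react with both antibodies at 51 kDa, require both proteins and release its two components on reduction.

If it does, replace candidate cysteines in the enzyme with serine to find which ones the linkage needs. Describe the result as an interaction in yeast, since its occurrence in chloroplasts is a separate question.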